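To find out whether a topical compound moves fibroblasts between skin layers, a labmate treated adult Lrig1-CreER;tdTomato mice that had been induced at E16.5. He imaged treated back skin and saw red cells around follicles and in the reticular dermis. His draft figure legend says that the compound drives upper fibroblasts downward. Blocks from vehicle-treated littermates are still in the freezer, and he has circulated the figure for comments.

That legend could credit the compound with a distribution that was already there. Efficient E16.5 induction by itself marks reticular fibroblasts, numerous dermal sheath cells and a few Sca1+ cells in the fat, in addition to the upper dermis. A picture dominated by arrector pili and dermal papilla is typical of sparse induction, and makes a misleading baseline.

He should section the vehicle blocks, confirming that induction and hair cycle stage match, and check efficiency in a pilot litter. Then he should calculate the proportion of PDGFRα+ cells that are red in each compartment, mouse by mouse. Follicle sheaths must be scored apart from the surrounding reticular tissue. Sca1 staining will help identify lower dermal cells, while uninduced skin will show background recombination.

The relevant result is the difference in reticular fraction between treated and vehicle animals. No dependable standard value can replace that control, because existing evidence is slim. Even an increase would need further work to distinguish movement from local proliferation. If his argument requires distinct lineages, he should also trace with Dlk1-CreER at E16.5.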